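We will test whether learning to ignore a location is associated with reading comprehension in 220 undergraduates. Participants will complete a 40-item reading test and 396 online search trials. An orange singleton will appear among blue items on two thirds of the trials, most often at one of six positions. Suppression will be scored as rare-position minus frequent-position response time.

Because this score is unreliable for individuals even when the group effect is strong, reliability will be assessed first. For suppression, reading and capture (rare-position minus singleton-absent time), we will use 5,000 random splits corrected by 2r/(1+r). Estimates will be reported with and without minimum covariance determinant outliers on odd and even scores.

If √(suppression reliability × reading reliability) falls below our smallest detectable correlation, we will revise the task before interpreting any association. Given adequate reliability, we will report raw and capture-adjusted correlations, deriving suppression and capture from non-overlapping halves of the rare-position trials.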